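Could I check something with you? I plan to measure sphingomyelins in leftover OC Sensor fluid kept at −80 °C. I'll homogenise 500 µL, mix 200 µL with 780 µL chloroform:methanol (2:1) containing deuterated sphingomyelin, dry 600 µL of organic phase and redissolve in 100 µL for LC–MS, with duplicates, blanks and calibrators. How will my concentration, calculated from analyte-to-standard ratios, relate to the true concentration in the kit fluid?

Your mixture gives 520 µL chloroform, 260 µL methanol and 200 µL aqueous sample, essentially the Folch 8:4:3 ratio, so sphingomyelins will go into the lower phase. Could taking 600 µL and concentrating it sixfold bias the result? The deuterated standard is present before the phases separate and follows the analytes, so incomplete recovery and both volume changes cancel in the ratio. It also largely corrects ion suppression, best for species eluting near it. With calibrators covering your species and the amount referred to the original 200 µL, your calculated concentration should match the true kit-fluid concentration within ordinary assay error, with no further recovery or concentration factor.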